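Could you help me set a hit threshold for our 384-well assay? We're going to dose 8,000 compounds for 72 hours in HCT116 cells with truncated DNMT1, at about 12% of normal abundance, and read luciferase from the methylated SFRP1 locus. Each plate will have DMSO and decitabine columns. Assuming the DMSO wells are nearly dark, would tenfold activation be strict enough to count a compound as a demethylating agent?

In these cells, EZH2, EED and class I HDAC inhibitors can each give roughly tenfold activation or more without demethylating SFRP1, even from a dark baseline. Low doses of DNMT1 inhibitors give only a fewfold rise, so no threshold separates the two.

First, treat your line and parental cells for 72 hours with DMSO, 1 µM tazemetostat, 300 nM mocetinostat or 200 nM decitabine, and measure SFRP1 expression. If tazemetostat or mocetinostat raises it, expect hits that leave methylation intact. Use your threshold to pick leads, and count only those whose promoter methylation falls against DMSO on bisulfite sequencing.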